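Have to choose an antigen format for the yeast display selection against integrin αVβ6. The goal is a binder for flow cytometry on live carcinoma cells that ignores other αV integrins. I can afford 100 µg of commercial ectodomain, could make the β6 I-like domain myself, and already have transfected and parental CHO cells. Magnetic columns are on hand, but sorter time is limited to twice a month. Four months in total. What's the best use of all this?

I'd select on the commercial ectodomain and use the CHO cells to keep the selection focused on native integrin. Skip the I-like domain, which is unlikely to fold properly without αV and exposes normally buried surfaces.

Lightly biotinylate most of the protein, check that it binds TGF-β1 latency-associated peptide, and freeze aliquots. At roughly 200 kDa, 1 mL of 50 nM uses 10 µg. Allow 30 µg for two magnetic rounds on preloaded beads, 30 µg for small-volume sorts, and the rest for losses and characterization. Use Tris or HEPES saline with BSA and 1 mM each of calcium and magnesium, avoiding EDTA.

In month one, run the magnetic rounds, depleting on bare beads first. In month two, pan twice on transfected monolayers after depleting on parental cells, then sort once. Use month three for two more sorts at about 10 and 1 nM, leaving month four for testing soluble clones on β6-positive and β6-negative carcinoma cells.

Parental CHO cells won't adequately remove binders to other human αV integrins, so deplete on a β6-negative human line too. If you can, buy a little αVβ3 and αVβ8 as unlabeled sorting competitors. Check finalists against these, αVβ5 and αVβ1, especially any with an RGD motif.

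If ectodomain binders fail on cells, return to the first-round output and continue by panning alone.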